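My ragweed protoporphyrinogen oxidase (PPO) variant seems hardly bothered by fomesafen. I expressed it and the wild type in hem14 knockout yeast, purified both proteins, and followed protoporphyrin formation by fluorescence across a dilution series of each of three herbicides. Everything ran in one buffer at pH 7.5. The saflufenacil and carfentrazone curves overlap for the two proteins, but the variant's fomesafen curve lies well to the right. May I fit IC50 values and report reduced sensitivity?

A hasty review would dismiss your fomesafen result as a yeast artifact and send you off to change the pH and raise the doses. That concern belongs to growth assays, where a compound has to reach PPO inside living cells. There, inhibition can take hundreds of times the enzyme IC50, each herbicide needs its own pH, and fomesafen may not stop even sensitive strains. You purified the proteins, so no cell stands between inhibitor and target. One buffer suited to the enzyme is the right design.

Go ahead with the fits. Use initial rates, subtract the nonenzymatic oxidation measured in a blank, and normalize each protein to its own solvent control. Keep substrate and DMSO concentrations equal and enzyme concentrations low and comparable. Fit activity against log concentration, checking that both plateaus are covered, and repeat with independent preparations. Report the variant's IC50 divided by the wild type's, with a confidence interval. A ratio clearly above one supports reduced fomesafen sensitivity of the enzyme, while claims about ragweed survival require plants.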